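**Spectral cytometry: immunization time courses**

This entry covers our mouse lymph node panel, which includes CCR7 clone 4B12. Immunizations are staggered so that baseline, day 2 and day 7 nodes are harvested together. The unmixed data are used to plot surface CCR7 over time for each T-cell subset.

1. Check that cold CCL19 loading dims staining, because findings differ among labs. Bound ligand can block 4B12, making changing chemokine levels mimic receptor loss.
2. Halve every sample on ice, since each time point needs a mock-washed comparison.
3. Strip one half with ice-cold 0.2 M acetic acid, 0.5 M NaCl. Limit damage by using the shortest exposure that restores loaded cells, trying 15–60 seconds.
4. Neutralize immediately, wash twice and stain identically to keep halves comparable.
5. Plot both curves. A dip that stripping fills, with baseline unchanged, suggests masking.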